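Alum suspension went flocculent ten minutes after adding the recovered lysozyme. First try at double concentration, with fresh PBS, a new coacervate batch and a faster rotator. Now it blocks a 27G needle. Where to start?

Start with the doubled concentration. My best bet is that the extra lysozyme, together with polymer carried over from the coacervate, is bridging the alum particles. Remake a small batch at the original concentration and rotator speed, adding the protein slowly to well resuspended alum. Don't inject the flocculated batch or force it through a wider needle, because the dose will be uneven.

The new coacervate batch is the next suspect, since even a little residual polyanion can flocculate aluminium hydroxide. Spin the recovered protein at about 15,000 g for ten minutes and remeasure the supernatant. That removes aggregates, but soluble polyanion needs a cleanup such as ion exchange. If you recover with high salt, desalt afterwards. Then check the pH and dilution of the fresh PBS, because phosphate changes the surface charge of alum, and using 10x stock is an easy slip. The rotator is least likely, and around 10 rpm is plenty.

To separate these in one go, set up 100 to 200 µL tubes with your old conditions as the control, using old materials if any remain, and change just one of the four things in each. Include alum with fresh PBS alone and a tube with all four changes, since it may take a combination. Look at 10 and 30 minutes, then try each through a 27G needle. Alum normally settles, so only count clumps that survive gentle inversion or block the needle.

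If you need the higher dose, keep the original protein to alum ratio and give a larger volume or use two sites, within your approved limits. If PBS is responsible, try saline with 5 to 10 mM histidine near pH 7.

Once it flows, pellet a sample and measure the unbound protein. Lysozyme is positively charged and binds poorly to plain aluminium hydroxide, so removing phosphate can reduce adsorption. Aluminium phosphate usually binds it better and would be my fallback.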